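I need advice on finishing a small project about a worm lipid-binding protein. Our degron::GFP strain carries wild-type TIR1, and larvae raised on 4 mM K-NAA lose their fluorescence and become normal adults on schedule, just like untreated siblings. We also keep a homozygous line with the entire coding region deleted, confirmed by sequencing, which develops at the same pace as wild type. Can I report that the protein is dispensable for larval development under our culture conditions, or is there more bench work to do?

Base your conclusion on the deletion line and report it now. When a negative rests on degradation alone, you need separate 4 mM IAA and K-NAA plates with matched controls, because one auxin may cause arrest when the other does not, and fading GFP cannot tell you which. Your deletion animals make none of the protein and still develop normally, so the choice of auxin cannot be hiding a requirement. Present their growth beside wild type, with the K-NAA result as supporting evidence. You do not need IAA plates.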